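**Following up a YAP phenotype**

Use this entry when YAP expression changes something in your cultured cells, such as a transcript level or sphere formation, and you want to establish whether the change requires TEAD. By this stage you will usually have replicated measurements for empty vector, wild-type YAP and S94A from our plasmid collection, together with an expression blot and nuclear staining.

A quick verdict from inactive S94A can credit TEAD with a response that TEAD actually restrains, because the mutation also impairs association with serum response factor (SRF).

1. **Make TEAD depletion the main experiment.** Target all expressed paralogs, since they can substitute for each other.
2. Cross control and TEAD shRNA with vector and wild-type YAP. Hyperactive YAP can confound sphere counts through anchorage-independent growth.
3. Include SRF shRNA where possible. Support for its role is limited to basal-type mammary cells, so check your line.
4. Require CYR61 and ANKRD1 to fall, or the test is uninformative. Skip CTGF, which responds to both factors.
5. For each phenotype, compute (YAP − vector with knockdown) / (YAP − vector with control), and inspect raw baselines for shifts. Near zero in healthy cells supports dependence. Near or above one argues against it, although residual TEAD could contribute. Intermediate values suggest partial dependence or incomplete depletion.
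6. Rescue with shRNA-resistant TEAD to check for off-target effects. Add versions defective in DNA or YAP binding to test whether the transcriptional complex matters.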